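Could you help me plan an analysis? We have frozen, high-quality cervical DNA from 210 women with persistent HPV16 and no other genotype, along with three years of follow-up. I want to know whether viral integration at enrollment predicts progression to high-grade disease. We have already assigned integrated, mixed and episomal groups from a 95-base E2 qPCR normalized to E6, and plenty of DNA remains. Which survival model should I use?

Reclassify the samples with amplicons spanning E1 through L1 before fitting anything. Your assay responds only to disruptions that touch its 95 bases. E2 alone can overlook roughly a quarter of integrations, putting those women in your comparison group and probably weakening any real association.

Design five HPV16 probe assays of 1–2 kb covering E1, E2, E4/E5, L2 and L1 with minimal gaps, plus an E6/E7 reference of similar length. Lengthen extension, verify efficiency and run each separately against its own standard curve. Divide each tile's copies by E6/E7 copies and keep the lowest ratio. Provisionally, above 0.9 is presumed episomal, 0.1–0.9 is mixed and below 0.1 is integrated. Lower the upper boundary if replicated intact controls fall under it, and confirm a subset by junction sequencing.

Then fit a Cox model, or an interval-censored model if visits were far apart, including age and viral load. Repeat the analysis without negative calls above roughly 40 viral copies per cell, because abundant episomes can conceal integrants even with full coverage.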